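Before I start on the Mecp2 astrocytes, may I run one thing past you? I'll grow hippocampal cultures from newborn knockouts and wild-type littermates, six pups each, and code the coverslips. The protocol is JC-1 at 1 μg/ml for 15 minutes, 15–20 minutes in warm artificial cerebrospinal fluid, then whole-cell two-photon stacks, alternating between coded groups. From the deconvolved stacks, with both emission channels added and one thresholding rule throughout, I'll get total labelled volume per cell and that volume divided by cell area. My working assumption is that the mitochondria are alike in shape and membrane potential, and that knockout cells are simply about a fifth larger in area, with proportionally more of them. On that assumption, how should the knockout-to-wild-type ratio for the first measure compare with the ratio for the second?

Let's put the two measures side by side. If a wild-type cell has area A and mitochondrial volume V, your assumed knockout has 1.2A and 1.2V. The total keeps that factor, while dividing by area cancels it. What we need to check is whether labelling or processing could distort the two genotypes differently.

We'll take the dye first. JC-1 accumulates according to membrane potential, and adding green and red doesn't entirely remove that dependence, so dimmer mitochondria could fall below threshold and look like lost volume. But we've assumed equal potentials, the loading and washing are matched, and summing the channels captures both monomer and aggregate signal. Dye in the bath should be in ample excess, so a modestly larger cell shouldn't stain appreciably more weakly. To erase the difference, we would have to miss about a sixth of the knockout volume relative to wild type, and nothing here suggests that. Alternating groups also spreads any drift between them.

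Next we have the optics. Mitochondria are near the resolution limit, especially axially, so even deconvolved, thresholded volumes will probably be inflated. With the same shape and brightness, though, each mitochondrion is inflated by about the same factor, which cancels in a genotype ratio. Crowding could break that cancellation by merging neighbours, but proportionally more mitochondria in a larger area leaves their packing essentially unchanged.

So, on your assumption, we expect a knockout-to-wild-type ratio of about 1.2 for total labelled volume per cell and about 1.0 for volume divided by area. The first ratio should be about a fifth higher than the second, reflecting larger cells with the same mitochondrial content per unit area, and your protocol is suited to that comparison.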